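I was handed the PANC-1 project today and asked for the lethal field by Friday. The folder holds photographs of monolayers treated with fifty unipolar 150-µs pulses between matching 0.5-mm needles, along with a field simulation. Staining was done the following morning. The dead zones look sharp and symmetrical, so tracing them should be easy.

I can't trust that symmetry. With lethal pulses of roughly 100 µs upward, bubbles can blanket a thin cathode and skew the field either way at both needles. By morning, shedding and regrowth may also have pulled the border inward, exaggerating the threshold. I'll rerun with a 1.2-mm cathode, update the simulation, and add propidium at three hours. My threshold will be the voltage times the simulated field per volt at the thin anode's lesion edge. Experience elsewhere is mixed, so I'll look for bubbling and stain spare wells through 24 hours.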